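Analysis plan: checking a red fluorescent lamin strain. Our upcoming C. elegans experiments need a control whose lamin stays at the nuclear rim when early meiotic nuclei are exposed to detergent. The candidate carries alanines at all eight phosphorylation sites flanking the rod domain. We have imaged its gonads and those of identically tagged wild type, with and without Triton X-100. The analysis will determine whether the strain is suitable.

The standard choice is to compare lamin retention after extraction, and we will do so. That comparison can mislead when only some sites are removed, because the rest may permit extraction while redistribution fails. Such mutants need rim-to-interior ratios from unextracted gonads. This candidate lacks all eight sites, and detergent resistance is itself the property we need.

We will therefore express transition-zone rim intensity as a percentage of mitotic rim intensity, treating each gonad as one replicate. We will accept the strain if it retains signal after extraction while wild type loses it.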